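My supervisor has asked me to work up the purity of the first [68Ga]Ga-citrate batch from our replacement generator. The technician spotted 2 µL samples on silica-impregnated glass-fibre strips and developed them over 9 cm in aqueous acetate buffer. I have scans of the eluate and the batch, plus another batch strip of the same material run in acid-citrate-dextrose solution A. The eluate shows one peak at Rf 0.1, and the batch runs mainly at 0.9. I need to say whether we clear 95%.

A peak's share of the counts measures purity only if the impurities run somewhere else. With gallium citrate, that can fail on cellulose paper in aqueous acetate, where free gallium may split between about Rf 0.2 and 0.95. The fast part then passes for product. Our strips are silica on glass fibre, which is iTLC-SG, so that concern does not apply and I can integrate normally.

1. I will record the buffer with the result. The standard recipe is 1.36 g sodium acetate trihydrate plus 0.58 mL glacial acetic acid in 100 mL water, and controls and samples must share the same development conditions.

2. I will file the eluate trace as my control. These separations have not behaved identically in every laboratory, so they need checking on local materials. Our trace has its only peak at 0.1, leaving the product region clear, which is what I require.

3. I will set the boundary on the flat baseline between the eluate and product positions, at about Rf 0.5.

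4. I will subtract background and correct the counts for decay, unless the scanner software has already done so.

5. I will calculate purity (%) as 100 × product-region counts / total counts on the batch's acetate strip.

6. I will calculate colloid (%) as 100 × origin counts / total counts on the acid-citrate-dextrose strip. Free gallium and product travel together to the front there, so this strip tells me nothing about free gallium.

7. I will list the two percentages separately. Colloid should already be among the origin counts in acetate, and taking it off again would penalise the batch twice.

If the figure from step 5 exceeds 95%, I will report that the batch meets the purity limit. The scans I was given are sufficient, and I have no reason to repeat them in another system.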